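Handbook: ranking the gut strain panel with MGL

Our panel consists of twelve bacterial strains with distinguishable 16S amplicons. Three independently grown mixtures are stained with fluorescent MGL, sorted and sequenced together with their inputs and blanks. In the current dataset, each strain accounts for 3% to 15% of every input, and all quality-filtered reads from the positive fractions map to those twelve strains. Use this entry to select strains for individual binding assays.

1. Compare the positive fractions with the inputs. Filtering on input detection can lose binders when sorting reveals rare residents or stray intact cells, which then need testing without a score. Here the sorted reads all belong to strains measured in every input, so proceed with the standard ranking.

2. Apply the routine filter of detection in all three inputs and abundance above 0.1% in at least two. It guards against unstable denominators, and all twelve strains pass.

3. Calculate f × p / u for each strain in each mixture. The term f is the proportion of events in the positive gate, p is the strain's relative abundance in that fraction, and u is its relative abundance before sorting. This estimates the probability that a cell of that strain was bound, allowing for uneven mixing.

4. Rank by the mean of the three values, and plot the scores against input abundance. A trend would warn that starting amounts may be influencing the order.

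5. Grow the leading strains individually from the panel stocks. Use the medium and harvest stage used for the mixtures, because surface glycans depend on growth conditions.

6. Measure MGL staining by flow cytometry at the sorting concentration and across a dilution series. Run unstained cells and cells with detection antibody alone, so that autofluorescence and antibody sticking are not credited to the lectin.

7. Repeat the staining with 100 mM GalNAc and, in another tube, 10 mM EGTA. MGL recognises its sugar in a calcium-dependent way, so both must lower the signal. Record staining that cannot be blocked as nonspecific.

8. Report each score beside its assay result. Describe a negative as no binding detected under these conditions, since another culture of that species could display different glycans.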